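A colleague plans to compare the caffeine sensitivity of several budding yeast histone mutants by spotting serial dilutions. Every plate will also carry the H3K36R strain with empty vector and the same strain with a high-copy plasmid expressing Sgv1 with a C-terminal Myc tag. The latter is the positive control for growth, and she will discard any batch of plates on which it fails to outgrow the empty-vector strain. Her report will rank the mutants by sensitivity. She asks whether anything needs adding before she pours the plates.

Go ahead with the plan as written, and keep the tagged plasmid as the positive control.

The tag would matter if she were claiming that extra wild-type Sgv1 suppresses the mutant. In H3K36R yeast on caffeine, a Myc tag or a vector-encoded tail at the C-terminus makes Sgv1 a suppressor although the normal gene fails. A claim about dosage therefore calls for translating across the library junctions and spotting the full-length, untagged gene beside the library plasmid.

Here, however, the plasmid only has to show that a strain expected to grow on these plates does grow. It does that job whether or not the wild-type protein would rescue, and the ranking of the histone mutants does not depend on the answer. An untagged clone would add nothing to this comparison.

She should match starting cell densities, spot both controls on every plate, and include drug-free plates to reveal general growth defects. The methods should describe the control as Myc-tagged Sgv1 on a high-copy plasmid. She can pour the plates without any further cloning.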